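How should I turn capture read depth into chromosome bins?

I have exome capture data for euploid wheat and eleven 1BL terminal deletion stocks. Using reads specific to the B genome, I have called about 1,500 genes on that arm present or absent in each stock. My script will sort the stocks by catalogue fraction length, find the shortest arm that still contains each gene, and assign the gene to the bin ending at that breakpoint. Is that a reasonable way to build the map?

Your rule lets one positive overrule ten negatives. A stock described as terminal can retain a reattached distal piece too small for banding to reveal. Its genes give perfectly real reads, just as they would give PCR bands, and your script would move them toward the centromere. Deeper sequencing would leave that mistake intact.

Use each gene's entire row instead.

1. Sort stocks from most to least deleted, starting with the catalogue order.
2. Count violations, meaning cases where a gene is present in one stock and absent from a later one. Reorder stocks to minimize the total, since catalogue values can reverse or merge distinct breakpoints.
3. Call a gene proximal to a break only if that stock and every less deleted stock contain it.
4. Group the remaining violations by pattern, and recheck the reads for singletons. Many genes present in one heavily deleted stock but missing from longer arms suggest a retained fragment. Give them their own bin and locate them with that stock masked.

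Then plot each stock's calls along the assembly, looking for retained islands beyond its break.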